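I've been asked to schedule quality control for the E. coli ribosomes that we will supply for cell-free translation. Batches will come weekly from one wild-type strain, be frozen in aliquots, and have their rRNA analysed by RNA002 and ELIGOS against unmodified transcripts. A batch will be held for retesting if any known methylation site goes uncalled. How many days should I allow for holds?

Before counting days, I notice that this rule assumes a good product can pass every item on the checklist. When a test has fixed blind spots, good material fails on those items, and retesting returns the same failure.

Here I could end up holding every batch indefinitely, because normal ribosomes usually give no call at the three m5C sites, 16S m4Cm1402 or 23S m6A1618. My temptation would then be to exempt m5C and m6A altogether. But m6A2030 normally is called, so that shortcut could release undermethylated ribosomes.

I need a checklist made position by position. I can't work it out from chemistry, since the difference between the m6A sites is unexplained, and I can't just borrow it, since other labs get mixed results.

So the first slot in the schedule goes to a reference preparation of our wild type, processed exactly like production samples. I'll begin at an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and tune on known sites. Positions uncalled there will read "undetermined" on the certificate and trigger no hold. Only well-covered losses of reference calls will delay release. Assuming that A2030 makes the list, I'll allow a day to compare its error rates, plus the turnaround for SELECT if they suggest reduced RlmJ methylation.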